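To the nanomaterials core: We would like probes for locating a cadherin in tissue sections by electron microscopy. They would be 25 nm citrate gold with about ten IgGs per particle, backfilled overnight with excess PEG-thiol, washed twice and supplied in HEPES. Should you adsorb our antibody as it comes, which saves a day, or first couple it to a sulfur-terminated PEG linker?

Thanks for the details. Your order puts two coatings on one surface, with the second supplied in excess. When space is limited, a loosely held occupant can give way to a plentiful rival that grips harder. Rapid test strips have a related problem: if one antibody serves for both detection and capture, extra detector can fade the line, probably by taking the sites that capture needs.

On a strip the early arrival seems to win, but on gold the thiol has all night, and probably pushes the protein off. You could get well-dispersed probes that label nothing, and decide that your tissue lacks the cadherin.

Adsorbed antibody can become undetectable after this backfill and washing, even when added first and below saturation, so we recommend the linker, which keeps about half the input. We would react your IgG overnight at 4 °C and pH 8.6 with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate, then give it two hours on bare gold before backfilling. Laboratories differ on how well adsorption survives, so we will also send a small adsorbed batch. Please strip a sample of each with DTT and hot SDS, and compare them on a gel before using any sections.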